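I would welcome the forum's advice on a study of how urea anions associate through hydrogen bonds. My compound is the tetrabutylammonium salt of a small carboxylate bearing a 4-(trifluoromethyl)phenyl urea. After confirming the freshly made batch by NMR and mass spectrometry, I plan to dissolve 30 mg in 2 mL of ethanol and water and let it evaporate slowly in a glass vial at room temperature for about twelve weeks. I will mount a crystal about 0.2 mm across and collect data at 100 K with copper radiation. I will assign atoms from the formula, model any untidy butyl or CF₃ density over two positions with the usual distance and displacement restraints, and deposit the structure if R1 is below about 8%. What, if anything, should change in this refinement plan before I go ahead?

Rotating CF₃ groups and flexible butyl chains are often disordered even at 100 K, so split sites are reasonable. Copper radiation suits a light-atom crystal of this size, with a routine absorption correction. The weaker assumption is that the formula of the fresh batch still describes a crystal picked twelve weeks later.

Aryl ureas and aryl CF₃ groups are normally robust at room temperature, and a hydrated carboxylate is a weak base. However, evaporation removes the solvent that restrains its basicity, and tetrabutylammonium offers little stabilization in its place. Longer standing could therefore favor reaction as well as growth, and a minor, less soluble product could crystallize ahead of the very soluble salt.

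Urea cleavage or cyclization would change the skeleton enough to be obvious on solving the structure. A subtler possibility is that deprotonation of the nitrogen para to CF₃ promotes fluoride loss and hydrolysis to a carboxyl group, with the glass taking up fluoride. This is unlikely under such mild conditions, but analysis of the fresh batch cannot exclude it.

Would refinement expose that change? Not reliably, because oxygen and fluorine scatter similarly, and restrained, partly occupied fluorines could absorb carboxyl density while R1 stays below 8%. The error would turn a strong hydrogen-bonding group into a very weak acceptor, misrepresenting the association under study.

The intact salt remains the likely result, but atoms should be assigned from the density, and deposition should depend on chemical identity as well as R1. Two precautions cover this. Before splitting or restraining the CF₃ site, inspect its omit map and contacts: three lobes or a ring of density support CF₃, whereas two coplanar peaks near 1.25 Å from carbon, within hydrogen-bonding distance of donors, suggest carboxylate. Then check crystals from the same crop by fluorine NMR and mass spectrometry before depositing.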